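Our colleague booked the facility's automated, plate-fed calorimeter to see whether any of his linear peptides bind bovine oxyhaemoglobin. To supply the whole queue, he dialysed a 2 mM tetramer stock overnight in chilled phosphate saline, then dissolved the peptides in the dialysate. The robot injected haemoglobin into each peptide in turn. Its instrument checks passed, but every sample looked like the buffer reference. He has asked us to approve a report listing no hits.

Traces like these arise when peptides do not bind, but also when millimolar oxyhaemoglobin stands overnight without reductant, probably because its autoxidation damages binding surfaces. Chilling does not ensure protection, and instrument checks cannot reveal the loss. The report should wait. He should dialyse new haemoglobin with fresh 1 mM β-mercaptoethanol, dissolve new peptide in that dialysate, and rerun samples and blanks. Treating the old stock may not restore it. Support for this effect is limited, so he should compare both stocks using a known binder.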